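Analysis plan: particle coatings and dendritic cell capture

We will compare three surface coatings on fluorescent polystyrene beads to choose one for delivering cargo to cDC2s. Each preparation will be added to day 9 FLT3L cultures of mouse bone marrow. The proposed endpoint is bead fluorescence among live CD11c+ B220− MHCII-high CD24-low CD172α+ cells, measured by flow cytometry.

We will add CD115, CX3CR1 and CD83 to the panel and rank coatings by uptake in CD115− CX3CR1− cDC2s, reporting mature CD83+ and immature CD83− cells separately. Staining will be done cold to preserve CD115.

About half of the proposed gate can be CD115+ CX3CR1+ DC-lineage precursors, which capture beads avidly but prime T cells poorly. Pooled fluorescence could therefore favour a coating that mostly reaches precursors. We will analyse those cells as a comparator and measure their frequency in every condition, since the expected proportion rests on one laboratory's cultures.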